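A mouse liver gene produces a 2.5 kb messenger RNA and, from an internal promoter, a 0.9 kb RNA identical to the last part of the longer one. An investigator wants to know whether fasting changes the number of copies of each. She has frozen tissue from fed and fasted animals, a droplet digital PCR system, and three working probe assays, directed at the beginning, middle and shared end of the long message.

The short RNA has no sequence of its own, so it is recognized by which regions are missing from its droplet. Each RNA must therefore become one continuous cDNA. Random hexamers or pooled reverse primers split long messages into pieces that count as short ones.

1. Extract RNA cold, without vortexing, aiming for an RNA integrity number above 9. Degradation can inflate short counts severalfold.
2. Reverse transcribe about 500 ng of DNase-treated RNA in a tube, using SuperScript IV and one gene-specific primer just downstream of the most 3′ amplicon. This choice can preserve linkage over nearly 3 kb.
3. Dilute the cDNA until fewer than 20% of droplets are positive for any target.
4. Per 20 µL, combine 5 µL cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, 900 nM of each primer and 250 nM of each probe. Use 250 and 500 nM for probes sharing a dye. Generate droplets, seal and cycle.
5. Estimate long molecules per droplet as −ln(1 − f), where f is the triple-positive fraction of all droplets. Estimate short molecules from 3′-only droplets. Divide by droplet volume and correct for dilution. A long share that falls on further dilution suggests chance co-occupancy.

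Reverse transcription can make intact RNA look fragmented whether it occurs in tubes or droplets, and laboratories disagree for unknown reasons. Test full-length DNA first, seeking under about 6% partial patterns, then compare a synthetic transcript's Poisson-corrected intact fraction with electrophoresis. Finally, confirm that knocking down the long form leaves short counts steady. Molecules lacking the priming site remain invisible.

Two-region integrity testing of purified synthetic RNA calls for a different choice. There, one-step reverse transcription inside droplets with Poisson-corrected linkage can approach electrophoresis even near 9 kb, where hexamer or oligo(dT) cDNA can lose linkage.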